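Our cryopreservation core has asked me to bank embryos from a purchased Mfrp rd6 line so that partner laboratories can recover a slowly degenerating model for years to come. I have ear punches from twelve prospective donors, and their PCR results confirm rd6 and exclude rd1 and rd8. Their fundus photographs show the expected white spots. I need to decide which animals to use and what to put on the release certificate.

Whatever these donors carry, I will be sending to every recipient. The gap I see is Pde6b rd10, which has been found in commercial rd6 stock. Our rd1 assay looks at exon 7, whereas rd10 is in exon 13. The photographs cannot clear carriers either. A recipient could mate two unremarkable mice and find that about a quarter of the pups have detached retinas and no outer nuclear layer by six weeks.

First, and most importantly, I will amplify exon 13 from all twelve punches and Sanger sequence c.1678C>T. Reading the coding strand, I will call C alone wild-type, overlapping C and T a carrier, and T alone a homozygote.

Second, I will accept only rd6 homozygotes that are wild-type for rd1, rd8 and rd10. If I cannot replace a carrier, I will mate it to a clean rd6 homozygote and select the noncarrier pups, which should be about half. I will archive donor DNA and test any later additions.

Third, I will raise litters from the chosen donors and scan them by optical coherence tomography at four and six weeks. Detachment or severe thinning in a subset would suggest a mutation my panel omits, and I would hold the release. Recipients should keep watching later generations, since recessive alleles stay hidden until carriers meet.

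Fourth, if outliers remain unexplained, I will sequence whole genomes of affected and unaffected relatives at about 30-fold coverage, because guessing a gene from appearance can mislead. For an affected-by-unaffected cross with mixed offspring, I will filter under both recessive (affected homozygous, unaffected heterozygous) and dominant (affected heterozygous, unaffected wild-type) models. I will prioritize coding variants and confirm them in additional mice.

The evidence for this contaminant is limited to one colony, so I have no grounds to blame our supplier. The certificate will simply give each donor's four genotypes and the imaging findings.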